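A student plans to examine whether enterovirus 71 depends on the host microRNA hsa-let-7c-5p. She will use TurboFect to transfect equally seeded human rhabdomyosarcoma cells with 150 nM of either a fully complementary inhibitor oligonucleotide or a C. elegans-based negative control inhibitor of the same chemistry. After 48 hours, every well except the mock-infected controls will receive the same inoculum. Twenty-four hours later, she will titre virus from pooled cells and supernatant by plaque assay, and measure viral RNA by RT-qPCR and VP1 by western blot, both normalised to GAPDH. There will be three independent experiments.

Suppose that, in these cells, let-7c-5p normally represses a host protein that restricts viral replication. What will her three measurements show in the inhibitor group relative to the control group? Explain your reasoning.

The prediction follows from two successive inhibitory steps. Let-7c-5p represses a host protein, and that protein restricts the virus. A complementary inhibitor sequesters the microRNA, relieving repression and allowing more of the restriction factor to be made. Forty-eight hours is ordinarily enough for such a protein to accumulate, and chemically stabilised inhibitors generally remain active through a further day. The virus therefore meets less permissive cells.

One alternative is that the inhibitor harms the cells or slows their growth, lowering yield because fewer healthy hosts remain. Transfection at 150 nM can cause some stress, but the control has the same chemistry, dose and reagent, so that burden is shared. Any additional loss would have to be sequence-specific, and a severalfold fall in titre through cell number alone would require a conspicuously depleted monolayer. Since let-7 generally restrains proliferation, its inhibition gives little reason to expect such a loss. Normalising RNA and VP1 to GAPDH also largely corrects for cell number. Inspection of the mock-infected wells can support this, but toxicity is unlikely to drive the result.

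Other let-7 family members share the same seed and could keep the target partly repressed. They would have to compensate almost completely to erase the effect, and an inhibitor at this dose probably binds some of these close relatives too. Redundancy could reduce the size of the change, but would not reverse it.

Under the stated supposition, all three measurements should be lower in the inhibitor group than in the control group: fewer plaque-forming units, less viral RNA relative to GAPDH, and a weaker normalised VP1 band. Because cells and supernatant are pooled, the lower titre reflects reduced total production of infectious virus rather than altered release. Mock-infected wells should show no viral signal, and the size of the reduction will depend on how strongly the protein is derepressed and restricts replication.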